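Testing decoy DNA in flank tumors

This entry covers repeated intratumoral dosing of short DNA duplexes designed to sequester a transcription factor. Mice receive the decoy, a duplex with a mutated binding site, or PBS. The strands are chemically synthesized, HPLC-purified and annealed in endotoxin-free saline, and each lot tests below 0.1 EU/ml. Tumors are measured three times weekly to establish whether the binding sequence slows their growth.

1. Confirm the source on the lot certificate. DNA isolated from bacteria can retain immunostimulants despite a negative endotoxin result, which is why plasmids for tumor injection merit Triton X-114 extraction. These strands come from a synthesizer, so that source of contamination is absent.
2. Use the annealed duplexes without detergent extraction. It would cost time and material with no bacterial carryover to remove.
3. Dilute with sterile, endotoxin-free buffer and plasticware, so that handling introduces nothing new.
4. Match the duplexes for length, backbone chemistry, dose and schedule, and for CpG content where possible. Clean DNA can still stimulate immunity, and the control should share that property.
5. Randomize mice by starting tumor volume and measure them blind, because uneven groups and expectations both bias the curves.
6. Make decoy against mutant duplex the primary comparison, since this tests the binding sequence.
7. If the mutant duplex slows growth relative to PBS, investigate its sequence and chemistry directly. With this material, the DNA itself is the sensible first suspect.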